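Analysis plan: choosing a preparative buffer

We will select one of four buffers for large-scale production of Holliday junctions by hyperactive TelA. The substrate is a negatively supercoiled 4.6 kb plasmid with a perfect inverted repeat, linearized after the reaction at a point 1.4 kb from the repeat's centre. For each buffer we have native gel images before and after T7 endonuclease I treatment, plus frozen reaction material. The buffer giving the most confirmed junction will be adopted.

Confirmation will rest chiefly on conversion of slow species into 1.4 and 3.2 kb fragments. These are the individual arms, which usually dominate even mild digests of such junctions, consistent with cleavage of all four strands. Scoring only the conventional two-arm products at 4.6, 2.8 and 6.4 kb would miss most of the material and could eliminate a productive buffer.

1. Each slow species will be purified and incubated separately with and without nuclease. This matters because normal telomere resolution also generates 1.4 and 3.2 kb fragments.
2. Unreacted linear plasmid will be digested to check that the site itself is not cut.
3. If the controls are clean, nuclease-dependent release of single arms will qualify a species. Two-arm bands will not be required.
4. Buffers will be ranked by the fraction of lane signal in qualifying species before digestion. Probable multimers will be listed separately.

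We will apply no fixed correction to two-arm intensities. The evidence for single-arm dominance is qualitative and comes from one laboratory, so our purified digests will establish the pattern for our own mutant.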